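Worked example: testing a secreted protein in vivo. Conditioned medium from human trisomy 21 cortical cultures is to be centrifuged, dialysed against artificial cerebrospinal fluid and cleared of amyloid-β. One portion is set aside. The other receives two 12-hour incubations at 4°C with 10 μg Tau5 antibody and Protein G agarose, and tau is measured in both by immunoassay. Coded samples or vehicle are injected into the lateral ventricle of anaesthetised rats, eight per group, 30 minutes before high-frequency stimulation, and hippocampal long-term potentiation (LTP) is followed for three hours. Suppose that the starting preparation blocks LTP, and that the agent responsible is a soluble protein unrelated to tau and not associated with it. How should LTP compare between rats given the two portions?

Immunodepletion removes proteins according to what they bind. Tau5 recognises the middle region of tau, Protein G captures the antibody, and pelleting the agarose removes the antibody, its bound tau and anything firmly attached to that tau. Other soluble proteins stay in the supernatant. The second round collects much of the tau missed by the first, so the immunoassay should show a large fall in the treated portion.

The blocking agent here is neither tau nor associated with it, so it has no specific route into the pellet. Since only one portion spends 24 hours with antibody and beads, could the handling alone remove or inactivate it? The protein would have to be unusually sticky or unstable, or be present at a concentration only just sufficient to block LTP. Agarose is hydrophilic and binds little protein non-specifically, other proteins in the medium compete for the available surfaces, and 4°C slows both proteolysis and unfolding. The activity has also already survived dialysis and amyloid-β clearance. A modest loss is possible, but nothing here suggests one large enough to abolish the effect. A mock depletion with an irrelevant antibody would be needed to credit a rescue to tau removal, but there is no good reason to predict a rescue in this case.

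Both portions should therefore deliver similar amounts of the active protein. In vehicle-injected rats, high-frequency stimulation should produce an increase in the synaptic response that persists for the three hours. In rats given either portion, any initial potentiation should decay towards baseline.

**LTP should be blocked to about the same extent by both portions, even though one contains far less tau.** That combination of successful depletion and unchanged activity points to an agent other than the tau removed by Tau5.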